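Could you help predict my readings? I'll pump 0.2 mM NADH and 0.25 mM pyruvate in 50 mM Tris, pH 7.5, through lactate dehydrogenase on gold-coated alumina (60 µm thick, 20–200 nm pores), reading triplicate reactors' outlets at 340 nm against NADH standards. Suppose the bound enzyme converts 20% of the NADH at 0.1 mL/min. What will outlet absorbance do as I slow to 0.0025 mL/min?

Your 340 nm reading responds almost entirely to NADH, since NAD+ and lactate are essentially transparent there and this much pyruvate adds only a few thousandths. In a 1 cm path, the feed should read about 1.24, and 20% conversion gives about 1.00.

Could the gold itself remove NADH and mimic the enzyme? Direct oxidation on gold is sluggish without an applied potential, and there is no good reductant to turn NAD+ back into NADH. Adsorption should be transient under continuous feed, and spontaneous decay at pH 7.5 is slow. An enzyme-free membrane should therefore give nearly the inlet absorbance. Background loss would have to reach tens of percent to reshape your curve, which is unlikely, and omitting pyruvate at the slowest flow would measure it.

Substrate depletion will slow the reaction as residence time rises fortyfold, but should not stop it early. Equilibrium strongly favours lactate, and 0.05 mM pyruvate remains when all the NADH is gone. First-order behaviour leaves a fraction of 0.8 raised to the fortieth power, which is effectively zero. Even if the rate falls in proportion to both substrates, conversion reaches roughly 97%.

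The remaining concern is flushing time. At 0.0025 mL/min, each 100 µL of downstream volume takes 40 minutes to replace, so allow about three such volumes before reading or you will partly measure the previous setting.

Expect absorbance to fall steadily and then level off near zero as NADH runs out. Rough first-order values for a 1 cm path are 1.00 at 0.1 mL/min, 0.80 at 0.05, 0.5 at 0.025, 0.13 at 0.01 and 0.02 at 0.005. The intermediate values depend on the bound enzyme's kinetics, but at 0.0025 mL/min you should read below about 0.05, corresponding to nearly complete conversion.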